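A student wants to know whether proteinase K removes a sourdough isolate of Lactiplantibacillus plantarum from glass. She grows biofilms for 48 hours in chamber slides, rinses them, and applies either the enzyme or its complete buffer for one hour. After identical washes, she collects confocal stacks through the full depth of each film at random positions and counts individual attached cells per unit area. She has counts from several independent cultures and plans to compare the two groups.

Question 1. When can a protease treatment give a misleading measure of removal?

Answer. The risk arises when total bound dye stands in for biomass. Protease, like periodate, can increase crystal violet staining of an established biofilm, possibly because a loosened but still attached layer takes up more dye. That explanation is unproven. The scaffold may instead be DNA, even in a two-day-old lactic acid bacterial film, and DNase can lower staining even in salty spent medium.

Question 2. Does that risk affect her measurement?

Answer. It does not, because she counts individual cells through the whole film. A cell that stays attached counts once, however loosely it is packed and however much dye it could bind. Her planned comparison is appropriate.

Question 3. How should she calculate and interpret removal?

Answer. For each culture, she should average the fields and calculate percent removal as 100 × (1 − treated count / control count). She then reports the mean and confidence interval across cultures. A reliably lower count means that the enzyme removes cells under these conditions.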